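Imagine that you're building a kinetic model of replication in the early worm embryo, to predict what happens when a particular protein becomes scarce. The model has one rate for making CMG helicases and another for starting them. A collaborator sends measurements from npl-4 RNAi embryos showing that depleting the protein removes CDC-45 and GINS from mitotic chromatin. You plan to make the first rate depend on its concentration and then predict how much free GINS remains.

Your prediction hangs on choosing the right rate, and those measurements can't choose, because failed activation can strip mitotic chromatin too. Ask for movies beginning as meiosis II ends, with NPL-4 left intact. Either failure holds the maternal chromosomes condensed for longer. Is GINS on them? If it's absent, despite normal licensing and normal nuclear levels, change the assembly rate. If it sits there with CDC-45, change the activation rate. Notice the consequence. In the first case GINS stays free, while in the second, some is tied up in idle helicases.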